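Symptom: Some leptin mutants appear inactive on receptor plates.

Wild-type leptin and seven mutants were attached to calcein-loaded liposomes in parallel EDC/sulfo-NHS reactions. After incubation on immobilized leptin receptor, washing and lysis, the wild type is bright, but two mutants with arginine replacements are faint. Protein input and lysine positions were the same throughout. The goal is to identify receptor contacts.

The brightness of each well reflects how much leptin coupled, how it is oriented and how well it binds. Substitutions outside lysines, perhaps especially those involving arginine, probably affect the first two, so an active mutant can look dead. This explanation rests on one protein family and needs checking in yours.

Repeat the comparison with a fixed attachment point:

1. Express all eight proteins with a matching terminal Avi-tag distant from the receptor interface.
2. Label with BirA, remove unreacted biotin, and verify near-complete labeling by neutravidin gel shift.
3. Divide one purified lot of streptavidin liposomes among the proteins.
4. Titrate, beginning near 1–4 nM leptin with 1 µM total lipid, and choose a common loading that does not exceed the signal peak.
5. Read each on receptor and on blocker alone.

Recovery points to a coupling artifact. Persistent weakness supports a real defect, which SPR with free leptin can quantify, although folding must be checked before assigning a contact. Merely increasing input to the original reaction cannot settle the question.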